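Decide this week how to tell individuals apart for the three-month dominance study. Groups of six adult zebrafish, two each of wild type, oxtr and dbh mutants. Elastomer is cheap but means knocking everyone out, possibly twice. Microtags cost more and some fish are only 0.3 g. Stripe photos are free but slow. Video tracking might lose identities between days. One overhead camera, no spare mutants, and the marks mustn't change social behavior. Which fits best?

I'd use elastomer, with stripe photos taken under the same anesthetic as a backup and half-strength tricaine for the dbh mutants. Dorsal marks suit an overhead camera, and the photos can rescue an identity if a mark is lost. Microtags are too much burden for irreplaceable 0.3 g fish, and flank stripes are hard to see from above.

1. This week, try the colors on a few spare wild types and check them under the actual camera and lighting. If the camera is monochrome, code by position.
2. Give every fish two marks about 2 mm long beside the dorsal fin, chosen so that either alone identifies it. That should spare you a second round. Balance colors and positions across genotypes, since tags can influence zebrafish social preferences.
3. Anesthetize singly in buffered tricaine, pH 7.0 to 7.5. Use 80 mg/L from the outset for any fish that may be a dbh homozygote, since the standard 160 mg/L often kills them as adults. The others can have about 120 to 160 mg/L. Tag, weigh and photograph both flanks within a minute or two, keeping the skin wet.
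4. The half dose is only a working value, so start the dbh mutants with one fish and watch it recover before continuing. Allow for slower induction, and inject only once it ignores a gentle tail pinch. Have aerated water ready, flush the gills with a pipette if breathing stalls, and recheck the fish next morning.
5. Allow two weeks for healing before forming groups. Compare chasing and biting in your practice fish before and after tagging to catch any large effect.
6. Track within each recording, assign identities from the marks each day, and check retention weekly. If a mark fades, match the fish to its photos while it is awake in a narrow clear tank, after that day's recording.

If the marks alter behavior, or the first dbh fish stays responsive at 80 mg/L or recovers badly, switch all groups to awake stripe photos plus within-session tracking with something like idtracker.ai. That is also the better choice if you only record every few weeks, when matching six fish by hand is little work.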